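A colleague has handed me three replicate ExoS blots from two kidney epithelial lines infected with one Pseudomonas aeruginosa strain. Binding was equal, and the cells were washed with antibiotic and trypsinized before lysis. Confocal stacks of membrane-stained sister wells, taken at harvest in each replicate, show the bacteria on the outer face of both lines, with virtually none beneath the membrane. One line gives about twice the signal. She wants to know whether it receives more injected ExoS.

What could contribute to this band besides injection? Trypsin-resistant signal misleads when one line takes in more bacteria, because whatever those bacteria carry or release is sheltered along with the injected protein. That requires an appreciable population inside the cells. Here the stacks put essentially every bacterium outside in both lines, and they come from the same infections at the time of harvest. Uptake cannot plausibly account for a doubling, so the ordinary analysis applies.

I'll use exposures in the linear range, subtract background, and divide each ExoS band by its host loading control. Then I'll calculate the ratio between lines within each replicate and report the three values with their geometric mean. Binding is equal, so it needs no adjustment, and I see no reason to request more staining.

Provided the replicates agree, I'll tell her that the data support roughly twofold greater injection into that line under these conditions. The legend can mention where the bacteria were in the confocal images.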